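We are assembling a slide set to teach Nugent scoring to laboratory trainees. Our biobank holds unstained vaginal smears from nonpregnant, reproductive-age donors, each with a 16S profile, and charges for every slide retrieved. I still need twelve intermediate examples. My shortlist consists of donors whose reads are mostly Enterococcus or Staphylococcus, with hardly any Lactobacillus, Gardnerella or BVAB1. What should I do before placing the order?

Rebuild the shortlist around subtypes that have actually yielded intermediate smears, and expect your current candidates to score mostly 0–3. On paper they earn four points for lacking lactobacilli, but a small Lactobacillus read fraction does not reliably raise the score at the microscope.

Ask the biobank for any existing paired scores. Align the taxon names with VALENCIA's, then compare each profile (p) with each fixed centroid (q) using θ = Σpq / (Σp² + Σq² − Σpq). The largest value gives the subtype, although low or nearly tied values need inspection. List scores and donor counts for each subtype, leaving IV-C0 through IV-C4 unpooled, and order from those where 4–6 is common. If no scores exist, start with a small, varied batch.

Include a couple of your original candidates, because the expectation for these rare communities rests on limited evidence. Have an experienced reader score everything blind before you write the answer key. If those slides do score low, use them to show trainees that a low score can occur without Lactobacillus dominance.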